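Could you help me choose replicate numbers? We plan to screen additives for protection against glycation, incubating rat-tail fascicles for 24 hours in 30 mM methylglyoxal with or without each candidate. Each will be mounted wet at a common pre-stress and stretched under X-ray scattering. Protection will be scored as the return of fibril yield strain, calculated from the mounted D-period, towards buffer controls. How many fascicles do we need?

Before counting fascicles, notice that your score's zero is measured on material the treatment has already acted upon. When a reference responds too, its response gets reported as the effect. Exon arrays suffer from this: splicing is judged against whole-gene expression, and an algorithm that exaggerates a gene's rise makes its exons look skipped.

Your reference is the mounted period, D₀, which this incubation shortens by nearly 2 nm. Native fibrils extend only about 2.4 nm before yield, so glycated ones can seem almost twice as extensible while ending at the same period. An additive that merely preserved D₀ would appear to change where fibrils yield, however many replicates you ran.

Run a pilot and compare D₀ first. If it differs, make absolute D at yield and stiffness in MPa/nm your primary outcomes, with percentage strain secondary. Spread every condition across batches, and calculate replicate numbers from the pilot's scatter in those two outcomes and the smallest protection worth detecting.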